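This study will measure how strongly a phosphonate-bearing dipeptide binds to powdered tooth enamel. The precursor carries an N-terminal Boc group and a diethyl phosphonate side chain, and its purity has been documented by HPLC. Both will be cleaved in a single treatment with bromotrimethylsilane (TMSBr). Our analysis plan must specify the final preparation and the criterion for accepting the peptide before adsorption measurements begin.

Acceptance requires an unalkylated N-terminus. Base-free conditions at ambient temperature cannot guarantee this, because ethyl bromide from the esters remains with the deprotected peptide. We will therefore scavenge it during cleavage, using 3-mercaptopropyl silica (four thiol equivalents) plus triethylamine (four equivalents) in dry acetonitrile under nitrogen. TMSBr (eight equivalents) will be introduced at 0 °C. Completion at room temperature will be followed by filtration, evaporation, aqueous methanol hydrolysis and desalting. Because transfer to peptides is uncertain, a desalted pilot sample must show no N-ethyl product, 28 mass units heavier, before scale-up.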